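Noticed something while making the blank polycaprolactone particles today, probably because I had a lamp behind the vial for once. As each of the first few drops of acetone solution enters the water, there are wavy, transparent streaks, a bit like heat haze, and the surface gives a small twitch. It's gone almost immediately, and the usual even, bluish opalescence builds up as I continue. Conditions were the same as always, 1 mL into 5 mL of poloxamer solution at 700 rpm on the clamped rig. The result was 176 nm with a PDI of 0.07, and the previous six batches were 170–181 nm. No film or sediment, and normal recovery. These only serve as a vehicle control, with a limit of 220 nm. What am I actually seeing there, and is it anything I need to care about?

You're seeing normal mixing, and it's nothing to worry about. The streaks are schlieren, caused by light bending where acetone-rich liquid and water have different refractive indices, just as hot and cool air do in heat haze. The twitch is the Marangoni effect: acetone lowers the surface tension where it lands, so the surrounding surface briefly pulls away.

Both vanish as the acetone disperses, and the bluish opalescence is light scattering from your particles. It has almost certainly happened in every batch, and the lamp just made it visible.

At 176 nm with a PDI of 0.07, this batch is in the middle of your usual range and well under your limit, so use it as planned.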